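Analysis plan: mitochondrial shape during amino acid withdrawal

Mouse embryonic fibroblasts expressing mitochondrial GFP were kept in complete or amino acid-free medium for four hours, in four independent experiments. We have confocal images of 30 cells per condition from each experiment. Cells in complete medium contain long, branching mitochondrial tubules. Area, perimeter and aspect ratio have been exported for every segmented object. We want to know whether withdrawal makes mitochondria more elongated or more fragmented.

The primary outcome will be form factor, calculated for each object as perimeter²/(4π × area).

Its interpretation depends on the starting shape. When control mitochondria are nearly round, they score close to the minimum of 1, and budding during fission can raise the value just as elongation does. Direction must then come from an independent size measurement, preferably by electron microscopy. Our controls contain long, branching tubules, which will score lower if they break into short pieces. We will therefore use the conventional interpretation, and the confocal images will suffice.

An analyst blinded to treatment will check the segmentation against the raw images. We will average form factor within each cell and then within each experiment, giving four paired comparisons. We will report the mean paired difference with its 95% confidence interval. Aspect ratio will be a secondary outcome.

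An increase relative to complete medium will be reported as greater elongation or branching, and a decrease as fragmentation. Conclusions will concern morphology at four hours, since fission and fusion rates require live imaging over time.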